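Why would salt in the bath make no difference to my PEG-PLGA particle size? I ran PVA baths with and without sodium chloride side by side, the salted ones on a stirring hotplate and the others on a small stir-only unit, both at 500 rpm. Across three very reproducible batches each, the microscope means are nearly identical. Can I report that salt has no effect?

Not yet, because your stirrers could be cancelling a real effect. One model can make particles roughly a third larger than another showing the same rpm. There isn't enough evidence to say which of yours would. Reproducibility won't expose a constant offset, and deciding that the motors couldn't be that far apart won't exclude one, since agitation depends on more than set speed. Run three salted batches on the small unit and three unsalted ones on the hotplate, changing nothing else. Then judge salt only between batches from the same machine.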